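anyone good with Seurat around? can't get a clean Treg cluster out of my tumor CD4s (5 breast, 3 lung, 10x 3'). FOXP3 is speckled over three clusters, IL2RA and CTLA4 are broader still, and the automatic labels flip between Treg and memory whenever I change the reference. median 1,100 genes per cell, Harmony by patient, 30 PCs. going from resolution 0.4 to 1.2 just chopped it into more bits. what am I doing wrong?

Probably nothing. At 1,100 genes per cell, FOXP3 drops out often, and activated conventional cells also express IL2RA and CTLA4. Higher resolution can't fix that.

- Score cells with UCell using FOXP3, IL2RA, CTLA4, IKZF2, TIGIT, CCR8 and TNFRSF18, checking for lower IL7R and CD40LG than in conventional cells. If the high scorers group together, label them manually. Don't exclude on IL7R alone, since CD25+CD127+ cells in breast tumors can carry the Treg program (check your lung samples separately).
- If they split by stress, cycling or depth, recluster CD4s with fresh variable genes, excluding TCR, heat shock and cell cycle genes, and try 15 to 20 PCs.
- If they split by patient or tissue, inspect a few patients without Harmony. Clean Tregs there implicate the integration.

If it stays continuous, call confident Tregs by score and leave an ambiguous group. Pseudobulk by patient for comparisons, and consider CD25/CD127 CITE-seq next time.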